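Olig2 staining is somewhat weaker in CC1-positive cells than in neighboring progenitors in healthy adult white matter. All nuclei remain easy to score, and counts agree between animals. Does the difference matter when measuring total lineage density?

No, it doesn't matter here. Olig2 is normally lower in mature oligodendrocytes than in OPCs, and density depends on detecting each nucleus, regardless of brightness. Keep your protocol, with three habits:

1. Set any automated threshold using the dimmer CC1-positive cells, and check a few fields by eye so that they aren't dropped.
2. Count every Olig2-positive, DAPI-positive nucleus per area or volume, keeping section thickness, region and imaging settings consistent.
3. Recheck detection when you add aged, injured or differently fixed tissue, where weak nuclei could fade into background. If they become borderline, confirm with Sox10 on a few sections.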